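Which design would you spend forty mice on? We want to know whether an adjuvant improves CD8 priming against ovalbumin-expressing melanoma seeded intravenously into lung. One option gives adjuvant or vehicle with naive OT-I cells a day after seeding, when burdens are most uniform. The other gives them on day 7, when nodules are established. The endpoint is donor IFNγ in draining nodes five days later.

Ask what else your control animals will have just received. When a preparatory step already provides the stimulus that a treatment is meant to add, a useful treatment can look inert. Freshly injected, dying melanoma cells probably act as an adjuvant themselves. Your day 1 vehicle group could therefore respond so well that you discard a worthwhile compound.

The deficit you want to correct appears later. Naive CD8 cells can recognize antigen from small established nodules yet seldom become IFNγ producers, even with uninvaded nodes and a tumor that isn't advancing. Its cause is unsettled, so rescue by adjuvant isn't guaranteed.

Take the day 7 design. Because laboratories have had differing results, first confirm the deficit in untreated mice, comparing day 7 recipients with a day 1 positive control and unchallenged animals. Read CD69 at 24 hours and IFNγ in separate mice at five days. If day 7 gives comparable CD69 but much less IFNγ, commit the remaining mice to adjuvant versus vehicle on that day.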